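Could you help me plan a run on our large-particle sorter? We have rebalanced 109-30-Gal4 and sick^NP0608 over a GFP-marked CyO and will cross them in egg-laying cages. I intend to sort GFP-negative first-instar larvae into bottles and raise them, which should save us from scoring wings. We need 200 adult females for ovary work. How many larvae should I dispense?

Expect almost no adults, however many you dispense. The 109-30-Gal4 insertion lies in *sickie* (*sick*) and fails to complement the lethal sick^NP0608 allele. Your GFP-negative gate selects exactly the animals with two impaired copies, whose share of adults falls from one third to about zero.

The lethal stage is not established, so finding live larvae would not guarantee adults. You can check by hand-picking any that appear and rearing them beside GFP-positive siblings. Postpone the sort, and obtain *sick*-depleted ovaries by driving RNAi with 109-30-Gal4, restricted to adulthood with temperature-sensitive Gal80.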